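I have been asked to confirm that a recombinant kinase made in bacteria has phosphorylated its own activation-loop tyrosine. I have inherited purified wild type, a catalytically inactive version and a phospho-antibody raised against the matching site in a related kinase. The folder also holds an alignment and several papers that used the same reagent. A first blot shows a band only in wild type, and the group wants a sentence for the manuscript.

What would I see if this antibody bound some other phosphotyrosine? I would see the same blot, because the inactive enzyme lacks all its autophosphorylation. The alignment and papers cannot settle it either. Anti-phospho-HIPK2 (Tyr361) has both credentials for DYRK1A Tyr321, yet it detects bacterial DYRK1A with that tyrosine replaced.

So the construct I most need is the tyrosine-to-phenylalanine mutant. I will express all three proteins under identical conditions and probe for the site, general phosphotyrosine and total kinase. I will take the inactive lane as background and divide each phospho-signal by total kinase, skipping lanes with barely detectable protein.

A band that survives the substitution means the antibody is not site-specific. A band that vanishes counts only if the mutant still autophosphorylates elsewhere, since I might simply have made another dead enzyme. An unclear answer sends me to tandem mass spectrometry.

Today, once I have checked equal loading, I can report tyrosine autophosphorylation, name the antibody and say that the residue remains unassigned.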